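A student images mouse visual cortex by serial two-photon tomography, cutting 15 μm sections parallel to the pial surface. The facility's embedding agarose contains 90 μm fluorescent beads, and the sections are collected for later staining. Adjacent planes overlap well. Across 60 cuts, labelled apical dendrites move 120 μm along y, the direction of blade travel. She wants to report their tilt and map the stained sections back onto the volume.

**1. Which detail should make her hesitate?**

The dendrites lean along the blade's path. Planes can match their neighbours within 20 μm yet accumulate up to a few hundred microns of drift, chiefly on one axis. Her apparent tilt, arctan(120/900) or about 7.6°, needs only 2 μm of drift per cut. Stage coordinates would not record movement of the specimen, and tissue alignment cannot tell displaced planes from sloping dendrites.

**2. How can she recover the true angle?**

She should use the beads, because all cross-sections of a sphere are centred on one vertical line. Ideally, each plane contains a few hundred.

She segments them in every stitched plane, perhaps using a U-Net followed by watershed. A radially symmetric fit gives each radius, centre and centre uncertainty σ. After excluding poor fits and implausible sizes, she matches nearest neighbours between successive planes and retains beads appearing in at least two physical sections.

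Each bead b shared by planes i and j supplies a residual, r = (y_bi − y_bj) − (d_i − d_j). Holding one plane's offset at zero, she finds all offsets d in a single minimisation of Σr²/(σ_bi² + σ_bj²), repeats this for x, and subtracts them.

The tilt is then arctan[(120 − Δd_y)/900], where Δd_y is the offset change in microns over those cuts. If that change were 120 μm, the whole lean would be artefact. If it were zero, the lean would stand.

**3. How should she check the correction and place her sections?**

Beads left out of the fit should show no systematic lean afterwards. She should also graph offsets with uncertainties against depth and compare the trend with blade direction, since the blade's role is unproven and the expected magnitude rests on one instrument.

Provided the beads remain visible after staining, their patterns identify shuffled or flipped sections. She aligns each coarsely, then fits an affine transform to the corrected volume using at least 20 bead centres, as accuracy deteriorates quickly with fewer.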